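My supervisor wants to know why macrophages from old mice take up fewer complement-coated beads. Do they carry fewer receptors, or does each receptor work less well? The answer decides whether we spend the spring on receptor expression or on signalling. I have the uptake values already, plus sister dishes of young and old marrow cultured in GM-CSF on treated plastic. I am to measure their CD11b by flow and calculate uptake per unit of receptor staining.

CD11b is my denominator, so any signal I destroy while harvesting will make the receptors look more efficient. These cultures grip hard, and the natural response is to put them in the incubator with Accutase. That costs some CD11b staining, probably because the enzymes cut the protein. If old cells lose more than young ones, I could send us after an expression defect that I created. An identical protocol cannot rule that out.

After a calcium- and magnesium-free PBS rinse, I will allow Accutase just ten minutes at room temperature. When the timer rings, floating cells go into cold medium with 10% serum. I expect plenty to stay behind, and those I will gently scrape into cold PBS and add to the same tube.

Little is known about how large the loss is with any given antibody. Before calculating uptake ratios, I will compare live-cell staining at both ages with dishes scraped after 15 minutes on ice in EDTA, also checking viability and subsets. A shortfall beyond replicate noise means less digestion or switching to EDTA.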